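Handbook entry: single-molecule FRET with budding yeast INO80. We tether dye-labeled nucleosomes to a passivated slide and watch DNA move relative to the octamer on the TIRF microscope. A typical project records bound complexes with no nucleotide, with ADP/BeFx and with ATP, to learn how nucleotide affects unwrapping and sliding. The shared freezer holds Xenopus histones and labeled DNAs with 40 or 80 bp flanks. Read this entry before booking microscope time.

Build your nucleosomes from yeast H2A, H2B and H3, and take only H4 from the frog stock. All-frog octamers slow this enzyme some fortyfold or more and can conceal its conformational response to nucleotide, whichever instrument you use.

1. Replace all three histones. The dimer and H3 each contribute severalfold, and these effects multiply. Frog H4 matters little.
2. Compare labeled yeast and frog substrates in bulk on the same 80 bp flank DNA, at 40 nM enzyme and 10 nM nucleosomes. Comparing flank lengths alone would pass either substrate.
3. Hold both reactions at 10°C, or use about 80 µM ATP in both, so that you catch the faster rise.
4. Fit the remodeled fraction with y = p + (y0 − p)exp(−kt). This separates the rate constant k from the baseline y0 and endpoint p.
5. Record every nucleotide condition on the yeast substrate, because unchanged FRET on frog histones supports no general claim about ATP binding. Check analog results against ATP traces, since an analog only approximates a working state.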